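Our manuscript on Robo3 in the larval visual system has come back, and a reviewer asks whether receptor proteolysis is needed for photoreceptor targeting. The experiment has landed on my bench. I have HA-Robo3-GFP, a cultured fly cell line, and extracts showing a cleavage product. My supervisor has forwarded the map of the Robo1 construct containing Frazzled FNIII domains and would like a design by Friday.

I must locate Robo3's own cleavage region before designing anything. I'll probe medium and extracts for HA and GFP, size the deglycosylated pieces against truncations, and test Robo1's protease using inhibitors and RNAi.

The forwarded design won't answer the reviewer. In cultured cells it does not protect Robo3, and it eliminates detectable binding to RPTP69d, a partner that increases surface Robo3. Mistargeting could then arise with proteolysis untouched. Evidence stops at that one chimera in culture, so I'll run it alongside as a control.

Friday's proposal will be several small edits at the mapped site, retaining native FNIII domains where possible and treating the juxtamembrane region cautiously. At matched expression, a usable edit must reduce HA in the medium and lower GFP fragment / (fragment + full-length). It must also pull down Slit and RPTP69d, and show the normal increase in detergent-free HA staining / GFP when RPTP69d is added.

Only then will I make flies and verify cleavage resistance in larval brains. If nothing qualifies, we cannot claim a shedding-specific phenotype.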